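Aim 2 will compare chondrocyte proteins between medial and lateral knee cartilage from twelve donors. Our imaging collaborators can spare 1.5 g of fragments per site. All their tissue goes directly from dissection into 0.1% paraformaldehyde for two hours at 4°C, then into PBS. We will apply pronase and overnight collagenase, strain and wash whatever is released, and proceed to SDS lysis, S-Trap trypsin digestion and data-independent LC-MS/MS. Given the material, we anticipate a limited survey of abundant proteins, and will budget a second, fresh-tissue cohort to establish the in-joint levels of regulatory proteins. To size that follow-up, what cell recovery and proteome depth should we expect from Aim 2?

Why would I expect a shallow proteome from fixed tissue? That reputation comes mostly from pathology specimens, held in about 4% formaldehyde for a day or more and then embedded. These fragments see one fortieth of that concentration, cold, for two hours. Crosslinking should be sparse. Most tryptic peptides should be unmodified, and hot SDS should extract them well.

Will the cells come out? Pronase cuts broadly, and I expect such lightly fixed collagen to remain digestible. The cells need only stay intact. Fresh adult cartilage commonly yields a few million cells per gram or somewhat less. Even with substantial losses, 1.5 g should supply tens of micrograms of protein. An injection needs about a microgram or less.

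Could the proteases get inside? This is my main doubt. Light fixation can leave membranes leaky, so some soluble proteins may be lost along with surface proteins. Will matrix swamp the rest? Probably not, since digestion and washing remove most collagen and aggrecan.

Then what would fresh tissue add? Living chondrocytes would spend a night warm, stripped of matrix and responding to it. Short-lived regulatory proteins are especially likely to change. Prior fixation should suppress much of that response, though perhaps not all at this dose. So the fixed cells may well be closer to the joint than freshly isolated ones.

I would expect roughly one to three million cells per site, with fewer from eroded cartilage. I would plan on about 4,000 to 6,000 protein groups on a modern instrument, including many regulators. Those numbers are estimates, and I am surer of the depth than the yield. Run one donor's pair first to check both. I would hold off budgeting the fresh cohort as an in-joint reference, because Aim 2 is likely to serve that purpose better.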